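Large stem cells in a fly's gut have more ragged outlines than small ones. DIAP1, a protein added to prevent cell death, can enlarge them, and nobody knows why. A shape score may therefore report a gene's supposed effect when it is registering size. More generally, scores can carry passengers: traits that move the number without being its subject.

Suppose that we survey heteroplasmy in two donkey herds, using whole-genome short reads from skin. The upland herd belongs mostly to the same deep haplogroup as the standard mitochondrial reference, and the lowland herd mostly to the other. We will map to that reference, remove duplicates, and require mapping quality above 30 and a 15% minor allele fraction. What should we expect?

The herds differ in something besides the quantity sought, and a group rich in a score-raising trait gets singled out whether or not it deserves to be. Reference distance is to mixed-site counts what cell size is to raggedness. Expect the lowland herd to score higher, which could be misread as an effect of habitat.

Mapping donkeys to the other lineage's sequence inflates apparent heteroplasmy, and these filters do not stop it even at high depth. Remap before interpreting anything.

1. Assign each animal's haplogroup from a coding-region tree, keeping those with many mixed sites.
2. Choose a complete reference near the base of each haplogroup.
3. Map everyone to both separately, with the same settings, and check whether each haplogroup fares worse on the other's.
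4. Count, filter and compare herds using the reference that matches each animal's haplogroup, whichever herd it lives in.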